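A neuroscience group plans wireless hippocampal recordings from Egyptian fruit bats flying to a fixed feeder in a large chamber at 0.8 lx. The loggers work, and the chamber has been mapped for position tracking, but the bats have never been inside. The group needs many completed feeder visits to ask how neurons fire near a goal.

Begin feeder training in a lit chamber, at about 28 lx.

**1. When can recording start?**

Each bat must reach 80% success on two consecutive days in the light, then do so again at 0.8 lx with nothing moved.

**2. Why not use 0.8 lx throughout?**

Inexperienced bats may never learn the feeder's location in the available sessions, leaving few visits to analyze. Sight probably builds the memory that later guides dim flights.

**3. How certain is this?**

The evidence is slight, so verify each bat's dim performance before fitting its logger.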